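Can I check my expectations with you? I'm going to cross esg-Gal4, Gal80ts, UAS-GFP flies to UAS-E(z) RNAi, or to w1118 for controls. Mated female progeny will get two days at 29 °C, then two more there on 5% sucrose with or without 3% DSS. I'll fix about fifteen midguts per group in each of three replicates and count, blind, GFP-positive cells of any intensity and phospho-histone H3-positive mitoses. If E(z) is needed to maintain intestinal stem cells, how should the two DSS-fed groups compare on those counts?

At 29 °C, Gal80ts releases Gal4, switching on GFP and the hairpin in stem cells and enteroblasts. DSS then drives the stem cells to divide. Could the extra UAS construct draw Gal4 away from GFP? It would have to make cells invisible to alter your count, since you score any intensity, and one extra insert with this strong driver should dim them slightly at most. Phospho-histone H3 staining doesn't depend on GFP anyway.

So if E(z) is needed for maintenance over those four days, the DSS-fed knock-downs should have fewer GFP-positive cells and fewer mitoses than DSS-fed controls, which should show expanded progenitors and a strong mitotic response.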